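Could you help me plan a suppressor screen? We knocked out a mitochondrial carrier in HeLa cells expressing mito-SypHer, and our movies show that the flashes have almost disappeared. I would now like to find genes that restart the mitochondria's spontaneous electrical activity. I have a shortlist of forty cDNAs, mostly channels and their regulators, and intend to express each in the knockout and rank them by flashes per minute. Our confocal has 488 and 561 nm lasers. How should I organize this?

First find out whether the electrical activity ever stopped. SypHer shows the matrix alkalinization that accompanies a depolarization, and a knockout can lose nearly all of these responses while depolarizing normally. You could screen forty genes to restart something that is still running.

1. Load parental and knockout cells with 4 nM TMRM. Acquire SypHer at 488 nm and TMRM at 561 nm together, at one frame per second or faster, at 37°C. Confirm that both lines have polarized mitochondria and adequate SypHer range.

2. Hide the SypHer channel and mark sudden, reversible TMRM losses, using a threshold based on baseline noise. This matters most, because starting from flashes would exclude the very events you need to find. Count a region that dims together once.

3. Reveal SypHer and confirm that each region stayed in focus. Score a flash if it brightens above noise within about a frame of the drop. The recoveries need not match.

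4. Calculate each cell's depolarizations per minute and its coupling, the fraction of depolarizations with a flash. A cell without events gets zero frequency and no coupling value. Gather roughly 60–200 depolarizations per condition over three or more experiments.

5. Check that parental coupling is about 90% or better. Other groups have had mixed results, so establish this on your own microscope. Check cell health too, since early apoptotic stress lowers coupling.

6. Put the carrier back and repeat both measurements, allowing for partial rescue.

Then design the screen around the answer. If depolarizations are rare, rank cDNAs by restored depolarization frequency. If frequency is normal and coupling is low, you are looking for genes that restore the pH response, so reconsider your shortlist and rank by coupling. Low coupling alone will not tell you the molecular cause. Keep both measures for every candidate, since a stressful construct could raise one while lowering the other.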